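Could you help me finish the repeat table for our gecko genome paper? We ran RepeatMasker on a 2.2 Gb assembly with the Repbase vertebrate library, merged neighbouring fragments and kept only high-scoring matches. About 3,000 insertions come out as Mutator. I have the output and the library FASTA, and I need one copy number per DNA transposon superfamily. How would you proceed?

A quick tally could credit your gecko with 3,000 Mutator copies when none is supportable. Hits inherit library labels, which score filters cannot correct, and vertebrate Mutator entries have lacked transposase support.

First translate each contributing consensus in six frames. Align the products to trusted catalytic DDE domains from the claimed superfamily, keeping the tested entries out of your references. Count families whose three catalytic residues and surrounding blocks align, plus relatives sharing their termini and target site duplications. If nothing qualifies, enter "none confirmed" and footnote the raw figure. Absence remains unproven.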